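An incidental advantage can pass for the quality under test. That is my lesson from reading about protein interaction software. A program that mostly predicts proteins binding themselves achieves excellent accuracy, since such pairs are so often real, while revealing hardly any new partnerships.

It also fits ion-conductance microscopy, where a probe hovers closer to strongly charged surfaces. A weakly charged film on such a surface seems thicker than it is. Charge contributes to height as easy guesses contribute to accuracy.

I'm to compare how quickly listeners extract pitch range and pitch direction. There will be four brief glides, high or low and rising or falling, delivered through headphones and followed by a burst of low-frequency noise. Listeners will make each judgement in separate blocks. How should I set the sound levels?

My categories could differ in audibility, a hidden contributor like charge. The noise may cover the low glides best, making "low" a safe bet, like a self-pair, whenever no tone is heard. Direction splits the low glides and wouldn't benefit. Range could therefore look faster. This is only a suspicion, borrowed from a tentative account of visual masking.

Playing identical sounds in both tasks won't settle it, so I need to measure and equalise detection for each glide. I'll run present/absent trials, half containing noise alone, across several masker delays. I'll compare each listener's four d′ values away from floor and ceiling, adjust individual levels until they are similar, and retest. Both judgements will then use those levels.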